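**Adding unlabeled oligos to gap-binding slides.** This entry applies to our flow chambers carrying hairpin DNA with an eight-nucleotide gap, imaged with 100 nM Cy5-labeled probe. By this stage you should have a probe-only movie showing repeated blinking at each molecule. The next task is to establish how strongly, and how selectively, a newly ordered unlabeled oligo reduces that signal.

1. Fit dwell times afresh at 0, 100, 200, 400 and 600 nM oligo. Complements can markedly hasten probe departure without an engineered toehold, so assuming they only block risks overstating dwell.
2. Record event frequency and localizations per molecule too, because lost signal can reflect both rarer and briefer binding.
3. Repeat with a single-mismatch oligo. Its suppression should be much weaker, and the difference measures selectivity.
4. Plot inverse dwell against concentration to check the effect in your buffer, since laboratories disagree. A rise indicates shortening, while a level line supports blocking alone.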